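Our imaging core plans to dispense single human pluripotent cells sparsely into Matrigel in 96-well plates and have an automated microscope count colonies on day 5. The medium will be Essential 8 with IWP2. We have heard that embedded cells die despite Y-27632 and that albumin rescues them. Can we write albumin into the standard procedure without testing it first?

Start with 1% human serum albumin plus 10 µM Y-27632, but test it before fixing the procedure.

Assuming each colony comes from one cell and every survivor grows, colonies = cells seeded × surviving fraction. Equal seeding therefore makes the ratio of colony counts equal the ratio of survival.

In dishes, sparse human formative pluripotent stem cell-like cells die with Y-27632 alone, and albumin restores roughly CloneR-level survival. Carrying that over to microwells is another assumption, and results differ between labs.

Compare day-5 counts in triplicate wells with and without albumin, and adopt it if the ratio favours it.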